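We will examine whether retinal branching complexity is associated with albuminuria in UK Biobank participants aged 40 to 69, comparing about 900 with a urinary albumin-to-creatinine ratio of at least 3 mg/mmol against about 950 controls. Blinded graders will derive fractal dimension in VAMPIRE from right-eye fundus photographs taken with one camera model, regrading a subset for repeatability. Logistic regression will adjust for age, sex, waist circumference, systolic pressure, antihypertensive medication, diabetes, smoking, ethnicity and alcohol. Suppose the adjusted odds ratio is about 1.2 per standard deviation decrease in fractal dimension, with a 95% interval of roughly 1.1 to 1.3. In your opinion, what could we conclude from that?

Let's put the effect on a scale we can use. An odds ratio of 1.2 per standard deviation means the groups differ in fractal dimension by roughly 0.18 standard deviations. Could the eye's optics produce that?

We start with magnification. Axial length changes how much retina we capture, even with one camera model. But fractal dimension is fairly insensitive to simple rescaling, and an optical effect must also track albuminuria to create an association. If refraction correlated with fractal dimension at, say, 0.3, our groups would need to differ by roughly 0.6 standard deviations of refraction, or more than a dioptre, after adjustment. That is implausible. Optical variation unrelated to albuminuria would mostly add noise and slightly weaken our estimate.

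Next we consider cataract and haze, which hide fine vessels and lower the measured dimension. Regrading the same photograph would not reveal this. However, the main links between lens opacity and albuminuria are age, diabetes and smoking, which we already adjust for. In people aged 40 to 69 with gradable images, the remainder is unlikely to explain the result, and adding image quality and refraction to the model would be an easy check.

So we can conclude that simpler retinal branching is modestly associated with albuminuria, with about 20% higher odds per standard deviation decrease, independently of the measured covariates. That fits shared microvascular damage in eye and kidney. It does not establish cause or which change comes first, and the groups overlap too much for it to be useful for screening individuals.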